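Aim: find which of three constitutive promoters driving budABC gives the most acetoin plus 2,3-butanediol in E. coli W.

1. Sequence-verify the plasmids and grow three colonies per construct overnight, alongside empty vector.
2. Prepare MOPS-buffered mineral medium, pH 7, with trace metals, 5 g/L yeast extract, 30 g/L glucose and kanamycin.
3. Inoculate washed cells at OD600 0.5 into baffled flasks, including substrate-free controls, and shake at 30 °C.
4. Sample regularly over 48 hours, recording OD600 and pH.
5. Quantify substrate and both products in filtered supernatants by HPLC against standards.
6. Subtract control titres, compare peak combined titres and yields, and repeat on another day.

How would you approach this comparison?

I would start with what the medium contributes besides supporting growth. Yeast extract supplies carbon that could become product, but the substrate-free flasks estimate that contribution, which should be small beside 30 g/L glucose. MOPS and other components could give HPLC peaks, but these would also appear in the controls, and the empty vector reveals interference from ordinary fermentation products. Kanamycin is common to all the constructs and should remain useful over 48 hours.

That much glucose could generate enough acid to exceed the buffer. However, diverting pyruvate through budABC reduces acid formation, so a construct that protects its culture better is showing a real advantage. The pH, OD600 and glucose records will show whether a low titre accompanies acidification or poor growth.

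Baffled shaking raises oxygen supply, which favours acetoin over butanediol by competing for NADH. That would distort a comparison based on either product alone, but the sum largely absorbs the shift, and their molecular masses differ by only about 2%. Shaking also promotes evaporation, yet both products are very soluble and have high boiling points, so losses at 30 °C should be modest and similar across flasks. Neither is likely to stick appreciably to an ordinary filter. Butanediol stereoisomers may separate on the column, which is a routine matter for the standards.

Finally, the products can interconvert or decline once glucose runs out, but regular sampling and comparison of peak titres guard against a misleading endpoint. If two constructs both approach the ceiling of roughly 15 g/L, the time courses will still show which gets there sooner. A strong promoter may burden the cells, but that is part of the performance being compared.

I would run the comparison as written. I am fairly confident that the remaining risks are too small, or too visible in the planned measurements, to give a misleading ranking under these conditions.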